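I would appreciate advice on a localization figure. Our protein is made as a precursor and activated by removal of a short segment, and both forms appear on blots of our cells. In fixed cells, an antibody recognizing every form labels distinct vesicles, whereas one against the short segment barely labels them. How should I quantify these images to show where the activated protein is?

Start by testing whether those vesicles appear without activation. Blotting denatures the protein, but in fixed cells the short segment may be buried or covered by a partner. Subtracting the channels would count that precursor as cleaved.

Find cells that show precursor and no detectable product on a reducing blot. Parental cells may serve, but never assume that an inhibitor has stopped cleavage. Stain and image them exactly like your experimental cells, using at least three independent cultures.

For each antibody, calculate 100 × standard deviation / mean intensity over each cell's cytoplasm in summed stacks, excluding the nucleus. Also calculate its three-dimensional Pearson correlation with a vesicle marker. Then compare the gap between antibodies across the lines, using culture means.

If the gap occurs only where there is cleavage, confirm the assignment with a blot of isolated vesicles. If it also occurs in the control, or you have no control, leave the form unassigned. Your legend should say that the vesicles lack an accessible precursor epitope and could hold product, masked precursor, or both.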